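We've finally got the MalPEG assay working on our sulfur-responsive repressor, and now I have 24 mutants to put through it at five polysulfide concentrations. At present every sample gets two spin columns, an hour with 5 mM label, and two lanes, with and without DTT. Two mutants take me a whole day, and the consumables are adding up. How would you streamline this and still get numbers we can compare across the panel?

Move to a PCR plate and eliminate the columns for individual samples. Six to eight mutants a day should then be realistic.

- Reduce and desalt each mutant once, adjust all to the same concentration, and split across the five doses plus a zero. Use a multichannel pipette to keep timing equal.
- Take unlabeled aliquots of each mutant's zero and top doses, and run them promptly without reductant. Polysulfide can crosslink subunits, especially when a cysteine has lost its partner, and labeling can break that bridge. Even a fully crosslinked mutant could then score as a persulfidated monomer.
- Stop reactions directly with MalPEG in SDS. Polysulfide consumes label, so keep at least a tenfold excess over donor and protein thiols combined. If your top dose makes that impractical, use a 96-well desalting plate.
- Shrink reactions to 10 to 20 µL, and try 2 mM label for 20 minutes.
- Run every labeled dose with DTT, but only the zero and top doses without it. Thiols and persulfides both take PEG, so the reduced lanes carry the dose response. With the unlabeled pair, that makes ten lanes per mutant, or two mutants per 26-well gel.

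Freeze the leftover labeled samples. If a mutant shows dimers or lost labeling without DTT, run its full paired series, because bridges also lower the PEG count. For those that dimerize, add a fresh unlabeled series and take the dimer fraction from it.

Before committing, compare the old and new protocols on wild type across all doses. If they disagree, restore the cleanup before labeling first. Then include a wild-type series daily with fresh polysulfide, put one common reference sample on every gel, and report PEGs lost per subunit relative to each mutant's own zero. Call this total modification, since it includes bridges. Spread replicates across different days.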